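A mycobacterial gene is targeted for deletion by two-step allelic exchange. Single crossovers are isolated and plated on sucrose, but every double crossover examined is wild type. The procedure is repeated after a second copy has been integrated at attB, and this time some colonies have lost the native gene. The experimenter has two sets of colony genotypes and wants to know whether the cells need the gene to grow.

To be counted, a deletion must arise, compete with wild-type siblings, survive sucrose and form a colony. Roughly:

Recovery = formation × competitive success × sucrose survival × ability to grow.

Any small factor can produce zero mutants, and a second copy may raise factors other than the last. Comparing recoveries, however significant the difference, therefore cannot establish essentiality.

To isolate the last factor, start with the deletion already made and take away the remaining copy:

1. Verify that only the attB copy is intact.
2. Transform in parallel with equal amounts of a differently marked attB vector, either empty or carrying the gene.
3. Select only the incoming marker under the conditions of interest, allowing for slow growth.
4. Identify colonies lacking the resident marker, and verify nulls by PCR and Southern blot.
5. Calculate R = empty-vector swaps per microgram ÷ gene-vector swaps per microgram.

Transformation and exchange efficiencies roughly cancel. R near one means the gene is dispensable there, and you hold the null. Zero, with plentiful control swaps, supports essentiality. Very rare nulls need sequencing for suppressors. If neither vector exchanges, use regulated depletion.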